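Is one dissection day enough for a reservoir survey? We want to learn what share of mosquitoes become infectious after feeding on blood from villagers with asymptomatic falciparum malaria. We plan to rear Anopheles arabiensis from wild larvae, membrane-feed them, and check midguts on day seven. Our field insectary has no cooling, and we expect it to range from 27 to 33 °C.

Day-seven counts record parasites that settled in the gut, well before any bite could transmit them. Oocysts normally predict salivary gland infection well, but in a laboratory pairing of Anopheles gambiae with Plasmodium falciparum, continuous 30 °C from feeding leaves roughly six in seven oocyst-positive survivors without gland sporozoites. Wild arabiensis under swinging temperatures need their own measurement. Since you will exceed 28 °C, keep part of each batch and score glands until prevalence plateaus. Divide by oocyst prevalence to get your conversion rate, and base the reservoir estimate on the glands.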